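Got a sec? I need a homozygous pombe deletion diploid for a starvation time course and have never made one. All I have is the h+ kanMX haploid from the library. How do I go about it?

Cross the deletion into nonswitching mat1-P H1Δ17 and mat1-M H1Δ17 backgrounds, then mate the two. With a different marker linked to each mat1 allele, say natMX and hphMX, double selection gives diploids that retain both mating types. Standard h+/h- diploids include cells that mate or express only one mating type, probably through residual switching, which muddies a time course. Allow four to five weeks.

First confirm the deletion by PCR and check the background. Bioneer strains are usually ura4-D18 leu1-32 with either ade6-M210 or M216. Request the marked parents from a pombe lab or stock centre, as prototrophs, since auxotrophies and their supplements complicate nitrogen starvation.

Mix your strain with the M parent on SPA or malt extract with supplements for three days at 25°C. Dissect tetrads, or plate glusulase-treated spores on YES, then replica plate to 100 µg/ml G418. Keep resistant prototrophs with the M-linked marker, and cross one to the P parent to get the P version. Check mating type by PCR or test crosses. Confirm the deletion in both by PCR, because G418 resistance won't distinguish one copy from two in the diploid. Save equivalent G418-sensitive siblings for a matched wild-type diploid.

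Mate your pair on malt extract, then streak onto YES with nourseothricin and hygromycin the next day, before most zygotes sporulate. After three or four days at 30°C, pick fresh colonies. Diploids have larger cells and are darker on phloxin B, and flow will confirm ploidy. Check for straight asci on sporulation medium, using the wild type as a guide, since your mutant may not sporulate. Freeze several isolates immediately from YES, because these diploids sporulate readily as nutrients run out.

For the time course, revive a fresh isolate on both drugs, grow to about OD600 0.4 in EMM, wash three times in EMM without nitrogen, and shake in that medium at 28 to 30°C.

If you can't get those parents, mate Ura+ Leu+ h+ and h- deletion strains carrying complementing ade6-M210 and M216 (M210 is darker pink on low adenine). Streak onto EMM without adenine at about 12 and 24 hours and pick white colonies. For DNA profiles from these, analyse only small cells expressing both map3 (P) and mam1 (M) fluorescent reporters.

If the deletion is sterile, cover it with a complementing plasmid for the crosses and lose the plasmid afterwards, or use protoplast fusion.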